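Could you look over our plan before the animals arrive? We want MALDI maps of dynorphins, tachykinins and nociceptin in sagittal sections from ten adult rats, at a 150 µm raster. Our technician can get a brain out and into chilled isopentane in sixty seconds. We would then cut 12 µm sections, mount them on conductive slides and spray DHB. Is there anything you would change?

Yes, heat the brains before freezing them. Even sixty-second freezing leaves peptidases able to act, so many intact peptides give severalfold weaker signals, and nociceptin may go undetected.

Preheat a conductive stabilizer to 95 °C. Load the whole fresh brain, evacuate the holder and begin the structure-preserving fresh-tissue program within one minute of decapitation, timing every rat alike. Run the full cycle to inactivate the enzymes throughout, then freeze and keep at −80 °C.

You will see a little flattening, drying and some small holes, all acceptable at your raster.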